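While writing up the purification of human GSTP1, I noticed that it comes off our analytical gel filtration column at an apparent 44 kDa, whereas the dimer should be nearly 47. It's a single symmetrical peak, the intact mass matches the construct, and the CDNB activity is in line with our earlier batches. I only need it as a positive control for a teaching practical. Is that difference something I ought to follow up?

No, there is nothing to follow up. An apparent 44 kDa is only about 6% below the expected mass, and estimates from a calibrated gel filtration column are commonly out by 10% or more. The column separates by hydrodynamic size, so a compact dimer can easily elute a little later than the standards predict. A monomer would be expected near 23 kDa.

Your single symmetrical peak, correct intact mass and normal CDNB activity together show that you have the right protein, assembled and working. For the write-up, you could say: "GSTP1 eluted as a single symmetrical peak with an apparent molecular mass of 44 kDa, consistent with a homodimer (calculated mass approximately 47 kDa)."

For the practical, freeze single-use aliquots at −80 °C and choose a dilution that gives about 0.05 to 0.1 absorbance units per minute at 340 nm, with 1 mM each of CDNB and glutathione at pH 6.5. Make that dilution on the day and keep it on ice, since dilute enzyme tends to lose activity.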